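It is easy to dismiss a simulation of the brain's position-mapping cells because its ring-doughnut activity pattern looks fainter than a recording's. That verdict, however, depends on keeping only the most active time points, which probably concentrates noise in simulations lacking oscillations. Random sampling reverses the order.

Similarly, a fly gene can seem essential for boosting transmitter release when muscle receptors are blocked. Raise the recording solution's calcium from its usual low level to a natural one, and some mutants respond normally. Nobody knows why. Both comparisons confuse a poor fit to the test conditions with a property of the thing tested.

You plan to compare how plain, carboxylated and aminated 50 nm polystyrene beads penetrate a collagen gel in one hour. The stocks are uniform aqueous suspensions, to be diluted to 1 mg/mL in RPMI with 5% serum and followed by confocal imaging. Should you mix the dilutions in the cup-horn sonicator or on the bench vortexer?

Either choice applies one treatment to dissimilar candidates, so ask whether it puts any of them at a disadvantage.

| Part | Brain cells | Flies | Beads |
|---|---|---|---|
| Common setting | Busiest moments | Low calcium | Sonication |
| Well served | Recordings | Normal animals | Plain, carboxylated |
| Badly served | Simple simulations | Certain mutants | Aminated |
| Tempting error | Pattern is absent | Gene is essential | Amines prevent penetration |

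The columns share a pattern, with no common mechanism implied. Clusters would probably move through the gel more slowly, making their surface seem stickier than it is.

It is a particular, unexplained property of aminated beads that sonication aggregates them in this medium. Their nearly neutral zeta potential does not make immediate clumping inevitable, since vortexing leaves most of them single. Start with the vortexer, just before loading the gel. Check each type against a sonicated aliquot by light scattering, and keep vortexing wherever it reproducibly gives one main peak near the bead size and a polydispersity index no higher than about 0.2.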